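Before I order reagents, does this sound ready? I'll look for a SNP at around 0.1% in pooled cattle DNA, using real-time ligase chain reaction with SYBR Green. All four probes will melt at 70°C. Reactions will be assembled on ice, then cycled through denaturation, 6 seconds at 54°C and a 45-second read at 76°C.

Much of your cycle is spent taking a reading, with enzyme and substrates still together. Chemistry doesn't stop for a measurement, and in an amplifying system a trickle of wrong product soon becomes a signal.

At 76°C your probes will be mostly unpaired, but the ligase probably seals the few that settle briefly on wild-type DNA or each other. Negative pools would then rise early, and a true 0.1% could be lost among them.

So make two changes first. Bring the read down to the briefest your machine handles dependably, perhaps 15–30 seconds. Just ten surplus seconds can make detection and quantification limits about three times worse, though the size will vary between assays. Then redesign one probe on each strand to melt at 65–67°C, keeping the ligated product's melting temperature at least 10°C above the probes'. Before screening, confirm that your 0.1% standard stands clear of about 25 wild-type samples.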